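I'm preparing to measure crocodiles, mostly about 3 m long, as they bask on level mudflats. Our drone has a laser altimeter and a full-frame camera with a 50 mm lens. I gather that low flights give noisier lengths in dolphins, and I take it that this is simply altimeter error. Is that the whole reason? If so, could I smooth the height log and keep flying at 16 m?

Altimeter error is a good suspect, but you are treating it as more settled than it is. The effect itself is clear: for straight, motionless dolphins, laser-scaled through a 25 mm lens on Micro Four Thirds, scatter is around 2–3% at 16 m and around 1% at 40–50 m. It is also certain that the same height error has about triple the effect at 16 m as at 50 m. That arithmetic fits the pattern without proving its cause, and the way images are marked and processed might contribute too.

Smoothing handles spurious readings, though it can make your uncertainty look smaller than it is, and it would leave any marking errors untouched. It does not justify staying low.

With a different animal and camera, choose by performance. Calibrate your lens, and correct for tilt if the laser is fixed to the frame. Put a measured 3 m plank on the mud and photograph it on about ten independent hovers each at 16, 30 and 45 m. Process the images exactly as you will the crocodiles, and fly wherever the lengths agree best and their average is acceptably close to the truth.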